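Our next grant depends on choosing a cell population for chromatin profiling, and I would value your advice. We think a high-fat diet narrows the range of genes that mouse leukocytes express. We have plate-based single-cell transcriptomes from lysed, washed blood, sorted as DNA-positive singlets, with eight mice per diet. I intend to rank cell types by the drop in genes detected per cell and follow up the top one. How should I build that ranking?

Your ranking depends on separating diet from red-cell carryover. Red cells and reticulocytes can ride through a DNA gate beside leukocytes, and their globin uses reads that would otherwise detect weakly expressed genes. A raw ranking could therefore select the most unevenly contaminated population. Be prepared for globin in a large minority of good wells, perhaps 40%.

Give each well a score equal to its average log(counts per million + 1) for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, and note its globin fraction. View the distributions, check that the four genes climb together, and separate tiers at the low points between peaks. Leave the score continuous if it has no such breaks. Retain recognisable leukocytes with adequate non-globin coverage.

Within each cell type, regress detected gene number on diet, sequencing depth and categorical tier, with mouse as a random effect. Rank the adjusted diet effects and show their uncertainty.

How much adjustment helps is uncertain, so test your choice before committing money. Compare tier proportions across diets, mice and plates, make sure no population is defined by tier, and require the leading effect to persist among wells without globin.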